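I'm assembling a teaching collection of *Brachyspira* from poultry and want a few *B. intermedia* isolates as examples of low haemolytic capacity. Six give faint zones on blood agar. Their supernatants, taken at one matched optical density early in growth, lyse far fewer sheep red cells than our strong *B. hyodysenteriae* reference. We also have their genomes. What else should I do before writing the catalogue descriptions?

Add a harvest from denser cultures. In *B. hyodysenteriae*, an isolate can look weak on agar and in early broth culture, then equal the strong reference as it grows. Matching everyone at one density misses that difference between strains. Evidence is limited even in that species, and I cannot say whether your organism behaves similarly, but you can check directly.

Start with pilot growth curves in your own medium, using your own photometer. Pick an early and a later density that both species reach. The working values for *B. hyodysenteriae* are OD600 0.25 and 0.55, within about 0.05, but they may not transfer.

Next, collect supernatants at both points from independent cultures of all six isolates, the strong reference and a known weak control. Put them on washed sheep erythrocytes, with sterile broth and detergent in separate wells. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). Dilute the supernatants if readings hit the ceiling, and take a further harvest if activity has not levelled off.

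Analyse the densities separately, comparing each isolate with its matched reference and correcting for the number of comparisons. Look for gaps that are large relative to the scatter among your controls. Choose your teaching examples only from isolates that stay clearly lower both times. Describe any that draw level as strong in capacity and density dependent, and leave those with only an early result unresolved.

Use the genomes to build a core-genome tree. If most candidates cluster, test any outsider first, together with a cluster member. Let the assay decide the description, since weakness could have arisen more than once. Should students later search for associated variants, have them repeat the search without flagged isolates and consider shared ancestry as an explanation.

Your present data would suffice for "weak zone on our blood agar". A claim about capacity needs the later harvest, and neither description tells you whether an isolate makes birds ill.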